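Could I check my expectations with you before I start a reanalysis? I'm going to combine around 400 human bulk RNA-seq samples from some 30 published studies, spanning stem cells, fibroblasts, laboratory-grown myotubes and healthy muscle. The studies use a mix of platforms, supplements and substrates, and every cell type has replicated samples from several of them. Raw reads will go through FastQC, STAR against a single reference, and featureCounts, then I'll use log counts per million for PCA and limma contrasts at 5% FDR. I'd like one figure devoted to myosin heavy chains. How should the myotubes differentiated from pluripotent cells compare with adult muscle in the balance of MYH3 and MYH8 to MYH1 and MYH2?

With 30 studies pooled, laboratory and platform effects will be in the data, so I'd first ask whether they could create or reverse this pattern. They would have to favour the developmental myosins over the adult ones by tens to hundreds of times, and do so consistently across independent laboratories. That isn't plausible here. You're comparing transcripts of similar length within each sample, so library depth and much of the technical bias cancel, and every cell type comes from several studies. Culture conditions will shift maturity somewhat, but they won't make myotubes resemble adult fibres.

So expect the pluripotent-derived myotubes to be dominated by embryonic MYH3, with substantial but more variable perinatal MYH8 and little MYH1 or MYH2. Adult muscle should show the reverse, with abundant MYH2 and MYH1, in proportions that depend on the muscle sampled, and very little MYH3 or MYH8. The myotubes will look embryonic to fetal.

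For the figure, I'd show the four genes alongside each sample's log ratio of (MYH3 + MYH8) to (MYH1 + MYH2), coloured by study.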